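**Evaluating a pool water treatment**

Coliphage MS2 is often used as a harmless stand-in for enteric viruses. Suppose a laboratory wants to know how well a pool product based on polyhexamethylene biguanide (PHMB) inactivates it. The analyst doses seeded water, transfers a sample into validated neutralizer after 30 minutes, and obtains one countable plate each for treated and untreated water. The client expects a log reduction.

Two plates are insufficient. PHMB can gather intact phages into clumps that each form one plaque, so clumps of 100 could mimic two logs of kill. Neutralizer validation misses this because its phage never meets active sanitizer.

Sample several contact times, plate consecutive tenfold dilutions, and calculate every titer separately. Counts should fall tenfold per dilution, and titers should never rebound beyond the untreated water's scatter. If either expectation repeatedly fails, report inactivation as not quantifiable, with aggregation suspected. Otherwise, report a reduction in plaque-forming units, since stable clumps remain possible.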